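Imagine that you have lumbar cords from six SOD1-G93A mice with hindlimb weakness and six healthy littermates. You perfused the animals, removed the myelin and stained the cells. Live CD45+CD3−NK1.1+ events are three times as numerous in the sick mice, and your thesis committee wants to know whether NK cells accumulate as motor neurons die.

You cannot tell them yet. In this disease, microglia and CD45-high F4/80+ myeloid cells can display NK1.1 themselves. Microglia turn up Klrb1c, the gene behind it, which argues that the staining is real. Your whole increase could occur without one extra NK cell or other innate lymphocyte.

So establish lineage before you look at NK1.1. Add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. Plot CD45 against CX3CR1. Microglia are CD45-intermediate and CX3CR1-positive, macrophages are CD45-high and CX3CR1-positive, and candidate lymphocytes are CD45-high and CX3CR1-negative. Remove F4/80+ cells from those candidates, because bright CD45 does not make something a lymphocyte. Don't exclude on CD11b, which mature NK cells carry.

Now count the remaining CD3−NK1.1+NKp46+CD49b+ cells, using CD49a to distinguish type 1 innate lymphoid cells. Then read NK1.1 in each other compartment against its own background to see where your excess lies.

The evidence here comes from small groups, and some laboratories do report NK infiltration. Check your own mice by staining sections for NKp46, with spleen as the positive control.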